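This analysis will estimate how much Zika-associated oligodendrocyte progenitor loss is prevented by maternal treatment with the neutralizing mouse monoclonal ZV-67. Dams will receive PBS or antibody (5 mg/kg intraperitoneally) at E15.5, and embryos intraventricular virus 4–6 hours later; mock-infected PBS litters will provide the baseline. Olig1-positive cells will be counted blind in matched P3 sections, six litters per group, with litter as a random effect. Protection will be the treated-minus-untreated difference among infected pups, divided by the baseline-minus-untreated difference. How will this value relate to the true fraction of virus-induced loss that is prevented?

Your ratio gives the fraction of loss prevented provided that uninfected pups would have the same Olig1 count with or without antibody. Since there is no antibody-only group, any direct effect of ZV-67 on progenitors, perhaps through microglial Fc receptors, would be counted as protection or as its failure. The error would be that direct effect divided by the virus-induced loss. For illustration, if the virus removes half the cells, the antibody alone would have to shift normal counts by 5% to move your estimate by ten percentage points.

Even that shift seems unlikely. ZV-67 is a mouse antibody against a viral envelope protein, with no expected target in uninfected brain. A 5 mg/kg dose is roughly 0.2 mg per dam, small beside the milligrams of IgG she already carries, and only a little of it will reach the fetal brain. Without antigen to form immune complexes, it should behave much like the maternal IgG the embryos receive anyway. Fc-mediated effects in infected pups are part of the treatment's net effect and belong in the estimate.

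I also considered the short interval before challenge. Placental transfer will still be building at 4–6 hours, and intraventricular injection bypasses neutralization in the mother, so some cells may be infected before much antibody arrives. That could limit protection, but the counts would report the limitation correctly, so it does not bias the ratio.

The value should therefore approximate the true fraction of Olig1-positive cell loss prevented at P3, with no substantial systematic error expected in either direction. Zero means no protection and one means restoration to baseline, although sampling noise can put the estimate outside that range, especially if the virus-induced deficit is small. The analysis can stand as planned, and its result applies to this dose, timing and route of challenge.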